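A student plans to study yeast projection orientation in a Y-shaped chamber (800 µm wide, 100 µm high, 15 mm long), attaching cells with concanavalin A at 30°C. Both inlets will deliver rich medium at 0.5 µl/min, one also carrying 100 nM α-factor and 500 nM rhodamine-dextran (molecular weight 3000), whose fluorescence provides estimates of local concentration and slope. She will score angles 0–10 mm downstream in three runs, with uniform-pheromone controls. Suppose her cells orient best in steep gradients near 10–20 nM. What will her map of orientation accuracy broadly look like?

The map should show a band of accurate orientation just to the pheromone-free side of the midline, with projections pointing towards the pheromone stream. The band will be narrow and strongest upstream, then broaden, shift outwards and weaken downstream. Orientation will be nearly random towards both walls and in uniform controls.

The streams flow side by side and mix by diffusion. Mean speed is about 0.2 mm/s, so travelling 10 mm takes about 50 seconds. Taking α-factor's diffusion coefficient as roughly 300 µm²/s, it spreads about 170 µm in that time. The midline stays near 50 nM, while the 10–20 nM zone moves out to roughly 150–200 µm from it and becomes shallower.

Could the heavier dextran misplace this band? Its mass is less than twice that of α-factor (about 1,700), so it should diffuse only roughly 20–30% more slowly. Spreading depends on the square root of diffusivity, making the profile widths differ by roughly 10–15%. That modestly shifts the estimated concentrations and slopes but leaves the broad pattern intact.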